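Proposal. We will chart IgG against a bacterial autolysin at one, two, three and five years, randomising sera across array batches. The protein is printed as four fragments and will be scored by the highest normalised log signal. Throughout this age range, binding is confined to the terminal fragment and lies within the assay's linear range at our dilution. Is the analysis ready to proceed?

Review. Batch effects would be the customary objection, but randomisation keeps them from tracking age systematically.

I also considered the use of a maximum to follow change. It can conceal development when one fragment is high and flat, perhaps saturated, while dimmer fragments gain signal. That requires responses in the discarded fragments, or a retained signal unable to register an increase.

Neither applies here. The other three fragments are silent at these ages, and the sole responder is measured within range. Its trajectory is the response of interest, and averaging in three background values would shrink any change to a quarter of its size. Proceed with the maximum, and fit the age trend as proposed.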